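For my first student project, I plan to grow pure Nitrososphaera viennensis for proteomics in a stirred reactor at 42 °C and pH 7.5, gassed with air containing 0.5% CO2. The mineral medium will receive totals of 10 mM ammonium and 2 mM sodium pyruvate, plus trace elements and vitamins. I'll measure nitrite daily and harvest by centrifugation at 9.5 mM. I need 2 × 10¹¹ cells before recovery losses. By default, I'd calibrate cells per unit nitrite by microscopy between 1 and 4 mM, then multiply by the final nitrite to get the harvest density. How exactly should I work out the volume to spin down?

Your calibration assumes that each additional millimole of nitrite puts the same number of cells into suspension all the way to harvest. Nitrite is a good record of ammonia oxidized: it stays dissolved, and a pure culture has no nitrite oxidizers to remove it. A little ammonia may leave in the gas, but that would only lower the final nitrite you can reach. Evaporation concentrates cells and nitrite together, so it hardly changes their ratio.

The cells are less predictable. Ammonia oxidation supplies energy, but that energy need not keep producing new cells. Between 4 and 9.5 mM, nitrite accumulates, ammonium falls toward 0.5 mM, and a trace nutrient could become limiting. Your pyruvate scavenges peroxide and the gas supplies carbon, which helps, but neither guarantees a constant yield. The culture could keep making nitrite while division slows. Cells can also attach to the walls, probes and impeller, and I recall that N. viennensis forms biofilms readily. Attached cells would still release nitrite into the medium but would never reach your centrifuge bottles.

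Both effects would make you overestimate the harvest density, and an excellent straight line between 1 and 4 mM would reveal neither. More than half of your final nitrite is produced beyond that range. If suspended cell numbers stopped rising at 4 mM, for example, you would collect only about 42% of your target. I can't predict the actual shortfall, but you already have the microscopy method needed to avoid it.

Use nitrite to time the harvest, and calculate the volume from a direct count of the well-mixed culture on harvest day, using replicate samples drawn the way you will drain the reactor. The volume in milliliters is 2 × 10¹¹ divided by the measured cells per milliliter, so a count of 1 × 10⁸ would mean 2 liters. Also count once at around 7 mM, so you have warning if the reactor will hold too few cells and you need a second run. Extrapolating from the early calibration alone carries a real risk of leaving you short.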